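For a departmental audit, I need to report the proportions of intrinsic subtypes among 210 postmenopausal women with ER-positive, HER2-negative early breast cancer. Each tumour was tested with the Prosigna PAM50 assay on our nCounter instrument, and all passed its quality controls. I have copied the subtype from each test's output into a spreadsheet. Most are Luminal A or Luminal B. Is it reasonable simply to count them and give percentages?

Breast cancer subtypes shade into one another, so many tumours resemble two PAM50 centroids almost equally. This matters when an analyst centres expression on a randomly chosen set of tumours, because choosing again can alter about a twentieth of the labels. In that setting, the remedy is to make preliminary calls across a representative cohort, average the per-subtype gene means equally, and reclassify against that average.

Your labels came from Prosigna, which processes each specimen with a locked algorithm and its own reference material. No subset of your patients was sampled for centring, and one woman's result does not depend on who else was tested. That source of variation is therefore absent, and you can count the calls as issued.

Check the spreadsheet for copying errors and duplicate patients, divide each subtype's count by 210, and give a 95% Wilson confidence interval. Name the assay and the eligibility criteria so that readers know which patients the percentages describe. A mainly luminal distribution is expected in this group.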